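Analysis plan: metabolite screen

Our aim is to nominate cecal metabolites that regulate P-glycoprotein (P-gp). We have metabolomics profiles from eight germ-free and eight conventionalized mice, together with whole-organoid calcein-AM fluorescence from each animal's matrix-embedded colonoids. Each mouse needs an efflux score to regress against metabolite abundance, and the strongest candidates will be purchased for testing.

Fluorescence will not supply the score, because it could reverse the associations. Microbes can raise both P-gp and the carboxylesterases that activate calcein-AM, potentially brightening cultures that pump more. Inward-facing pumps also leave exported substrate inside the imaged colonoid.

We will instead measure bidirectional rhodamine 123 transport across each mouse's barrier-verified monolayers. The score will be the efflux ratio (basolateral-to-apical over apical-to-basolateral permeability) in vehicle minus that in tariquidar. Since evidence that esterase induction persists in culture is thin, we will check lysate hydrolysis per unit protein.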